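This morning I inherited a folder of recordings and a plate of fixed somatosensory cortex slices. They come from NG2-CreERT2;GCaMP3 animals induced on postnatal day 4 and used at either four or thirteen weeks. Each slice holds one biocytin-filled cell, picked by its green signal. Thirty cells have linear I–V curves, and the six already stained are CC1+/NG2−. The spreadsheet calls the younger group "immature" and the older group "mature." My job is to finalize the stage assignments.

I should start with what the person at the rig could see. Native GCaMP3 gets dimmer as these oligodendrocytes mature, so myelinating cells were probably passed over at both ages. Precursors still supply new oligodendrocytes at thirteen weeks, and those are linear and CC1+/NG2− before they myelinate. Both groups could easily be at the same stage.

For now, I will replace both labels with "differentiating (putatively premyelinating)" and note the selection by live fluorescence.

What I lack is myelin basic protein (MBP) staining. I will run it on the remaining 24 slices, sharing CC1 and NG2 between them. They are thick, so I will use 1% Triton and leave the primaries on for four nights. A blank cell counts as negative only if the myelin beside it, equally deep, has stained.

Next I will step through each fill at about 0.3 µm intervals on the confocal. The older cortex will be crowded with myelin, which makes projections especially misleading.

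Any cell whose processes join MBP+ sheaths goes down as myelinating, whatever I expected. A linear CC1+/NG2− cell with ramified, MBP-free branches goes down as premyelinating. I will reserve "precursor" for NG2+/CC1− cells with rectification and sodium currents.

If none is MBP-positive, I still cannot claim that such cells are never patched. The 95% upper bound is about 3/n for n scorable cells, or roughly one in eight if all 24 work, and higher if cells cluster by mouse.

Finally, the fading is only a qualitative observation with no known mechanism, so I want my own check. I will request fixed sections for anti-GFP staining. Finding myelinating cells only after amplification would suggest that they were present but too faint to target. We would then need a reliably bright reporter to record them.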